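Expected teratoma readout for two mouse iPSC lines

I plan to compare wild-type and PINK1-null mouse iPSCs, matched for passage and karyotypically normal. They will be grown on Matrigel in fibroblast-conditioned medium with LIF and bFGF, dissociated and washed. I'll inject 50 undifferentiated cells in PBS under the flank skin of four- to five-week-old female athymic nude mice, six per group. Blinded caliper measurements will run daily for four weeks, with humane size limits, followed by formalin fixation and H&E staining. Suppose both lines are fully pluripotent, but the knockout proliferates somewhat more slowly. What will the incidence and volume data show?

The dose matters more here than the genotype. Subcutaneous teratoma assays usually use around a million cells, roughly 20,000 times your inoculum. Most dissociated cells injected in PBS die or disperse, and isolated survivors, deprived of LIF, matrix and neighbours, tend to differentiate without establishing a growing mass. The Matrigel used in culture will not support them after washing, and nude mice retain natural killer cells that can remove small grafts.

Time also works against you. A readily measurable tumour contains on the order of ten million cells or more. Even if all 50 cells survived, reaching that size would take roughly 18 doublings, despite ongoing differentiation and death. An occasional graft might succeed, but reliable growth within four weeks is unlikely. Although both lines share this handicap, it leaves almost nothing to compare.

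To reveal the proliferation difference, inject roughly a million cells per site, ideally in Matrigel. Both lines should then form teratomas containing all three germ layers, with knockout tumours probably appearing later and being smaller at a given time.

As planned, expect no tumours in most or all mice in both groups, volumes at or near zero, and little or no graft tissue for H&E. That result would reflect too few cells and would not show that either line lacks pluripotency.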